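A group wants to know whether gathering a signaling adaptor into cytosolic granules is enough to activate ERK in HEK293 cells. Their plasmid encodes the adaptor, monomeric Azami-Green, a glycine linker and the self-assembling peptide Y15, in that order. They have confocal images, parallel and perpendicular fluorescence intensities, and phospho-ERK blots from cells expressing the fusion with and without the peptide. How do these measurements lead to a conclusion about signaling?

First rebuild the fusion as Y15, glycine linker, cargo, or as cargo, linker, Y15, HA epitope. Y15 can assemble poorly at the extreme C-terminus, so an unchanged blot from the present plasmid could mean that the adaptor never clustered.

The remaining steps follow from how each signal arises.

Clustering begins when tags stack into β-sheets, which depends on strand length and concentration. Therefore keep all fifteen residues and match expression. Use untagged cargo and a tag with a strand-breaking central proline as controls. The placement rule itself cannot be derived, since its mechanism is unknown and its evidence is thin. Test both new layouts beside the original, and do not assume another tail can replace HA.

Polarized light preferentially excites fluorophores aligned with it. Packed fluorophores pass energy to differently oriented neighbors, depolarizing the emission. Subtract untransfected-cell background from each channel, then divide the polarized excess by the total emission, which has one parallel and two perpendicular components:

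r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥)

G corrects detector bias. For scale, expect good assembly to roughly halve r with superfolder GFP.

Energy transfer needs only neighbors within nanometers. Visible puncta need much larger structures, apparently formed when oligomeric cargo cross-links fibrils. Hence diffuse fluorescence with low r suggests unresolved clusters, whereas diffuse fluorescence with unchanged r calls for checking tag position and expression. Confirm by pelleting lysates, where controls should remain largely soluble, or by co-precipitating two differently labeled fusions.

It follows that this monomeric fusion may never form granules alone. Co-express it with tagged tetrameric Azami-Green as a scaffold, and verify that the adaptor joins granules in the cytosol. Only then repeat the blots. The answer will apply to solid-like assemblies and cannot be extended to reversible or liquid ones.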